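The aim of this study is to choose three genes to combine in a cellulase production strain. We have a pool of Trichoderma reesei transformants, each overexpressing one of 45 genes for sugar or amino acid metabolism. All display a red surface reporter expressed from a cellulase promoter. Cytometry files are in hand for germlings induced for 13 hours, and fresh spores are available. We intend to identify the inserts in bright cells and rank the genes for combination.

These inserts alter metabolism, which probably limits output only during heavy secretion. Useful clones may resemble the parent at 13 hours, so a germling ranking could mostly reflect noise. Candidates will therefore come from older cultures.

Pool and parent will grow for 24 hours at 28 °C in 2% glucose minimal medium. One-tenth volume will then spend 72 hours in 2% microcrystalline cellulose medium. Because mycelium cannot pass the nozzle, we will release protoplasts at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in osmotically stabilized buffer. Usable reporter fluorescence survives this digestion. After filtering, we will sort the brightest singly into glucose medium with 1 M sorbitol, expecting about a third to regenerate.

Genes will be ranked by their clones' day-five endoglucanase activity per unit of mycelial protein, relative to a marker-matched parent, since brightness does not prove secretion. The timing explanation and the enrichment are unconfirmed, so randomly picked transformants will be assayed alongside. Genes missing from the early bright fraction will remain eligible.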